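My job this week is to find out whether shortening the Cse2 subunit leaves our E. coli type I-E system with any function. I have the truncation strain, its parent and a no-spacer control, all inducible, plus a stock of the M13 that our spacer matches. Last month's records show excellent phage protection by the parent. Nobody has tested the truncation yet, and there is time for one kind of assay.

Spotting phage is the obvious first choice, given the parent's huge effect. Yet repeated infection could hide a weak defence completely, so full plaquing would settle nothing.

I'll induce all three strains, then make them competent and electroporate target, seed-escape and empty plasmids separately, using three independent batches. My score is log10(empty/target transformation efficiency), minus the no-spacer score. A reproducible positive score means residual activity, provided escape transforms like empty. Support for this assay's greater sensitivity is narrow, so I'll check it with a known weakened variant.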